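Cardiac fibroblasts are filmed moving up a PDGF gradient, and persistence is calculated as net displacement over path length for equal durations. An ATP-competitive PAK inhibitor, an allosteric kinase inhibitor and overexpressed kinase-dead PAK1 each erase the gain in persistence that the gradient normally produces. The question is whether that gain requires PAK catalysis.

Each treatment removes catalysis but leaves inactive PAK, which apparently accumulates as a scaffold and overactivates PI3K. Each defect therefore has the same two possible causes, and agreement cannot separate them.

Suppressing PI3K should remove one. With R as gradient minus no-gradient persistence, compare R(vehicle) − R(PAK inhibitor) against R(PI3K inhibitor) − R(both). If only the second difference vanishes, catalysis is dispensable under PI3K inhibition, provided both drugs work and R(PI3K inhibitor) stays clearly positive.

Findings vary across labs, and phospho-AKT falls in some cancer lines, so first check your own cells' phospho-AKT, cortactin rings and spreading.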